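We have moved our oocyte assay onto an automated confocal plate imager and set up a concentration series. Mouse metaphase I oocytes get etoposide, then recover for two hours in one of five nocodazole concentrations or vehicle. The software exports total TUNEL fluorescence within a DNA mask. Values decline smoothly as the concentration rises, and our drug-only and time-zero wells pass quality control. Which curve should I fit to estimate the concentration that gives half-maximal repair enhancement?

Hold off on fitting a repair curve, because the decline probably reflects under-detection. Bivalents that are damaged and then left without microtubules become disorganised, and they can give lower TUNEL values than repairing controls while retaining substantial damage. The enzyme is thought to lose access to the breaks, though that has not been shown directly. A different imager cannot recover label that was never added, and a smooth curve could simply follow increasing spindle loss.

Your quality-control wells can pass regardless. The disorder develops when damage and spindle loss act together through recovery, and neither set of wells experiences that.

Start with the plate layout. For vehicle and each concentration, include undamaged, freshly damaged and recovered oocytes, and keep matched oocytes unfixed for comets.

Next, add a morphology check ahead of the intensity export. Use parallel spreads if the imager cannot resolve bivalents, and tabulate the fractions with cruciform shape and normal SMC3 and SMC4 axes. Flag every concentration at which recovered oocytes differ from vehicle. Check the low concentrations individually, since TUNEL may remain informative where structure survives. Do not rescale flagged values, as there is no established correction factor.

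Then measure damage across the series with alkaline comets, whose lysis step removes the access problem. Because these include single-strand lesions, a double-strand endpoint also needs neutral comets.

At each concentration, compute the residual fraction, (recovered − undamaged)/(freshly damaged − undamaged), for both assays in every replicate. Plot them together, and fit an enhancement curve only if the comet fraction falls too. If tails persist where TUNEL fades and bivalents lose their shape, the imager is missing damage.

As a cross-check, measure the chromosome-to-pole ratio of phosphorylated MDC1, whose damage response nocodazole impairs. Add taxol wells, where stabilised microtubules should preserve structure better.

For the current plate, review the stored images and label the axis as TUNEL fluorescence. State that reduced labelling is the likely cause and that these values alone cannot show a change in repair in either direction.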